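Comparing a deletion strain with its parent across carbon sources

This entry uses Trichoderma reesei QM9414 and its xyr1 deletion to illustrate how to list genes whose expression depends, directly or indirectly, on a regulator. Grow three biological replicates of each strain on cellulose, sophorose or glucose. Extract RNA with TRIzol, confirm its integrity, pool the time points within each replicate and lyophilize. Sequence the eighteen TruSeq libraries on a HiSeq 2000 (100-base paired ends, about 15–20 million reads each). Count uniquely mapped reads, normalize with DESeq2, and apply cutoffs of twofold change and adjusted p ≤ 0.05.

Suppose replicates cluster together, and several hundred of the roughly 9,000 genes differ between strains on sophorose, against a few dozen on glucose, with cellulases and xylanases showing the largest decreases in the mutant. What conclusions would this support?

Let's put ourselves inside the mycelium. On glucose, both strains feed well and carbon catabolite repression keeps cellulase genes quiet, so losing XYR1 changes little. On sophorose, the parent senses an inducer and switches on its secreted enzymes, while the mutant meets the same sugar and cannot respond in that way. It also escapes the burden of secretion and may use the sugar differently. Those consequences will add genes to our list, but we have explicitly allowed indirect dependence.

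On cellulose, the mutant has a harder time. Without cellulases it can release almost no sugar, so it starves while the parent feeds. That could dominate the cellulose comparison, and we should not read that list as specific XYR1 regulation. It does not undermine the sophorose and glucose results before us, where the sugars are soluble and no cellulose breakdown is needed.

Once the cells are harvested, could processing manufacture the pattern? Library biases tied to length or GC content affect the same gene similarly in both strains. Abundant cellulase messages do take up a sizeable share of the parent's reads, but DESeq2 normalizes by the median gene ratio, which would fail only if much of the transcriptome moved in one direction. Several hundred of 9,000 genes is well within its tolerance. A general artifact would also hardly single out cellulases and xylanases on the inducing sugar.

We can therefore conclude that XYR1 is needed, directly or indirectly, for normal expression of several hundred genes on sophorose, most strikingly as a positive regulator of cellulases and xylanases, and that its influence is much smaller on glucose. The lists describe dependence on XYR1 averaged over the pooled time points. They do not establish timing or which promoters XYR1 binds, and identifying direct targets would require binding evidence.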